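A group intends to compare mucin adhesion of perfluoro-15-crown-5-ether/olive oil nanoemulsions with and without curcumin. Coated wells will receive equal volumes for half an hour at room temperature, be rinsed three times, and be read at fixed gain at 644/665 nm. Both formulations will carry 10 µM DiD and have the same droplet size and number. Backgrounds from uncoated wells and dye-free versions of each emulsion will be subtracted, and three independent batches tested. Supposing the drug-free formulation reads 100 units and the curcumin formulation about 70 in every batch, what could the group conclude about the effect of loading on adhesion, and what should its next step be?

Each reading is the number of retained droplets multiplied by the fluorescence per droplet. Equal droplet size, number and DiD concentration fix the amount of dye per droplet, but they do not fix how brightly it emits. A reading of 70 could arise from 30% fewer droplets or from equally many droplets that are 30% dimmer.

Curcumin absorbs near 425 nm, more than 200 nm below the wavelengths used, so filtering of the light and resonance transfer from DiD to curcumin should be negligible. Any fluorescence from curcumin itself is removed by the dye-free blanks, and uncoated wells account for sticking to plastic. Neither subtraction corrects a proportional change in DiD brightness.

Local concentrations make such a change plausible. Neither compound dissolves appreciably in water or perfluorocarbon, so both crowd into the olive oil and its interface. If that compartment occupies a few percent of the volume, 10 µM DiD becomes several hundred micromolar locally. The curcumin loading is unstated, but 1 mM overall would become tens of millimolar, putting a curcumin molecule within about two or three nanometres of a typical dye, and closer if both favour the interface. Contact quenching, altered dye aggregation or a changed local environment could then cost 30% of the emission. This is only a risk, since interfacial curcumin could also weaken mucin binding. Three batches cannot separate these explanations, because either would recur in every batch.

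So far, the group could conclude only that loading lowers retained fluorescence. The next step is to read matched dilution series of the two emulsions without rinsing, at the same settings, with dye-free blanks subtracted and signals spanning the adhesion readings. The adhesion ratio of 0.70 should then be divided by the ratio of the slopes, loaded over drug-free. A slope ratio near 1 would support about 30% less adhesion, a ratio near 0.70 would leave no evidence of an adhesion effect, and any other value would supply the correction to apply.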